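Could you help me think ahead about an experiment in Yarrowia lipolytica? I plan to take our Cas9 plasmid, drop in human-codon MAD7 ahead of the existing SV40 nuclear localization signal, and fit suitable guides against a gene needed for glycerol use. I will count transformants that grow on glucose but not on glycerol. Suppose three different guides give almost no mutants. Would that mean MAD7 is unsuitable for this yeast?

No, because all three guides would share the same tag and coding sequence, and either could be limiting. In Komagataella phaffii, human-codon MAD7 on an episomal HTX1 vector gives few or no GUT1 mutants with SV40, yet edits far better with the localization signal from that yeast's Set7 protein. The advantage may not carry over to Yarrowia, so treat your tag as a risk to check.

Build a second plasmid with the Set7 signal on the C-terminus in place of SV40, changing nothing else. Use the same guide in both, preferably a proven one with a TTTN PAM. Transform equal amounts side by side, and score about 40 random colonies from each on your two media.

If Set7 is far higher, keep it. If both are low, examine the scaffold, guide expression and coding sequence. Even in K. phaffii with Set7, different human optimizations give anywhere from a fifth to nine-tenths mutants, so copy a validated sequence exactly or compare several. Run the tag comparison before you give up on MAD7.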